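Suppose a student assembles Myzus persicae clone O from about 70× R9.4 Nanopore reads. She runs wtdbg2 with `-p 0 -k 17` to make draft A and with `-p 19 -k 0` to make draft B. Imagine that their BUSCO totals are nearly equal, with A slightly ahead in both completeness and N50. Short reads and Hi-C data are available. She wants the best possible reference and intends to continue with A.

**1. Do the scores show that B is dispensable?**

No. In this aphid, ordinary seeds (A) and homopolymer-compressed seeds (B) can recover different genes and break at different places. She should compare BUSCO identifiers, then align the drafts to find sequence absent from A and contigs of B that span A's breaks.

**2. Would different gene lists prove that the seeds found different overlaps?**

No. That is one possible cause, but consensus errors may also decide which genes BUSCO detects before polishing. The alignment shows whether the sequence is really missing.

**3. If B does add sequence or joins, how should she reach a final assembly?**

She should run quickmerge with A as query and `-l 1837291 -ml 10000`, which work for this aphid. She should also try Flye, then polish and purge the merge and the best single assembly identically. BUSCO and short-read k-mers reveal duplication, while Hi-C or long reads test the new joins. She should choose the merge if its advantage remains, duplication is low and the joins hold, and otherwise choose the best single assembly.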